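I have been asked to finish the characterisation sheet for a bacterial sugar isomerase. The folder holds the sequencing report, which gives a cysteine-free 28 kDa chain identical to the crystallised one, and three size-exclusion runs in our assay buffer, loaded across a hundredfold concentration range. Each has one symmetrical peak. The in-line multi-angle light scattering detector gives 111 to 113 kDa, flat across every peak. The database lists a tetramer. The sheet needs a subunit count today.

The first thing I need to establish is where the mass came from, because that decides whether I can simply divide. Had it been read off a calibration curve, it would describe hydrodynamic size. A compact or dissociating hexamer could then pass for a tetramer, and agreement with the database would settle little. These values come from light scattering, which does not depend on where the protein elutes. That concern does not apply.

Next I consider whether the number could be an average, since scattering averages species that the column fails to separate. An exchanging mixture would normally change its mass with loading, or show a lower mass towards the dilute edges of the peak. Mine stays level across each peak and over a hundredfold range of loads, so I have no reason to fit an equilibrium.

Then I check that the database describes our protein. Strains can differ by a single cysteine, and the resulting disulfide can build a different assembly. The report shows an identical chain with no cysteines at all. Comparing gels or native masses with and without reductant would therefore tell me nothing about disulfides.

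That leaves the ordinary arithmetic. Dividing 112 kDa by 28 kDa gives four subunits, in agreement with the crystal. I have no competing assemblies to distinguish, so there is no call for X-ray scattering or structure prediction, and I do not need to delay the sheet for another instrument.

I will write that the isomerase is a tetramer of about 112 kDa, measured by size exclusion with multi-angle light scattering. Beside that I will copy the sequence identifier, the buffer and the three loading concentrations, and note the absence of cysteines. The statement covers the conditions measured, and the sheet can go out today.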